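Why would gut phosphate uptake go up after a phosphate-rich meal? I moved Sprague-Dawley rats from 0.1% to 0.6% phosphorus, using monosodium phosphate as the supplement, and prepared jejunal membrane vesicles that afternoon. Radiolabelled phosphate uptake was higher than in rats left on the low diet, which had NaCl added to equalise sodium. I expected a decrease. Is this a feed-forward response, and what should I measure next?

Measure the pH of your food first. Monosodium phosphate is an acid salt, so your rats got a more acidic meal as well as more phosphate. NaCl takes care of sodium and leaves that difference untouched. Increases like yours have been described with acidic feeds but were not reproduced when feed pH was matched.

For 0.6% phosphorus near pH 7.2, try 18.9 g K2HPO4 with 8.1 g NaH2PO4 per kilogram of your base. Stir equal weights of each finished diet into equal volumes of water, read the pH, and adjust until the new diet and the base match. Even out sodium and potassium, and look at urine pH and blood bicarbonate for any remaining acid load.

Then feed the low, original and new diets in parallel, with identical timing and recorded intake. A rise on both supplemented diets supports a phosphate response, while a rise on the original alone points to its formulation.

Do run this yourself, because published findings conflict and nobody has proved that acidity is responsible. Meanwhile, report an effect of the monosodium phosphate diet.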